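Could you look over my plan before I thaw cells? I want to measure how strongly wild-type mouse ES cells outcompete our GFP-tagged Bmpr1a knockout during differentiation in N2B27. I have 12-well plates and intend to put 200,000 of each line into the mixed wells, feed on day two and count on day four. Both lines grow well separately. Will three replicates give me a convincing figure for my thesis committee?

Cut your seeding about fivefold before worrying about replicates. Your knockout is likely to be eliminated best in sparse culture, and the present plan could make it look resistant.

BMP-signalling mutants have faulty mitochondria and rely on the stress factor ATF4 to stay alive. Their elimination needs L-proline in the medium: wild-type neighbours apparently boost its uptake, turning ATF4 off. Many cells on infrequent feeds probably use the proline up, leaving that protection intact.

Here is what I would do.

1. Put 40,000 of each line in mixed wells and 80,000 in each monoculture, giving roughly 20,000 cells/cm².
2. Add matching sets at 40,000 and 160,000 total cells. Watch for poor growth at the bottom end.
3. Feed every day with a set volume containing about 0.2 mM proline. Resist adding more, as a further 0.5 mM triggers death even in pure wild-type wells.
4. Harvest on day three, around the onset of competition, and on day four. Work out fold expansion as harvested divided by seeded cells. Report 1 − (knockout expansion with wild type / knockout expansion by itself).
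5. Run your replicates at whichever density scores highest with healthy monocultures. If all scores disappoint, try going lower.

For supporting panels, show that knockout ATF4 on day three is high in monoculture and falls in coculture. Then give proline-free medium for 48 hours starting on day one. ATF4 and survival should recover, with differentiation unaffected, while half the usual proline should permit killing again. You should also get rescue with 20 nM halofuginone, whereas 10 nM or less is unreliable.

The density advice is less secure than the proline requirement, and other groups have had mixed results. Keep one set at your original density to check it. Test that spent medium for proline and try replenishing it, since depletion has yet to be shown directly. Mechanical competition responds to crowding in the opposite way, and supercompetition would need its own pilot.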